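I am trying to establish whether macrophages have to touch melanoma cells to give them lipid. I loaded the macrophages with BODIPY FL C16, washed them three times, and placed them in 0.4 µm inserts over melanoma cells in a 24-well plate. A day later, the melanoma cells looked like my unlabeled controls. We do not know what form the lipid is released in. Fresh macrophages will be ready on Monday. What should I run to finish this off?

Give the lipid a route with no membrane in it. Your inserts pass albumin and exosomes but may stop larger microvesicles and droplets, so blank recipients cannot establish a need for contact.

1. On Monday, label and wash the macrophages, save the last wash, and add dye-free medium.
2. On Tuesday, clear that medium at 300 × g for five minutes. Retain floating lipid and check microscopically for stray cells. Do not freeze it or spin harder.
3. Give melanoma wells 500 µL of unfiltered medium, the same medium filtered at 0.4 µm, or the saved wash. Run inserts and direct co-cultures at matching cell ratios.
4. Image after 6 and 24 hours, confirming internal label with confocal stacks.
5. Subtract background and estimate filtration loss as 1 − (filtered / unfiltered). Check for adsorption by filtering albumin-bound probe alone.

The unfiltered wells matter most. If they are positive and the wash is negative, touching is unnecessary, whatever the inserts show. Large carriers would be plausible if inserts stay blank, but support for that explanation is slim, so isolate and image the particles before claiming it.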